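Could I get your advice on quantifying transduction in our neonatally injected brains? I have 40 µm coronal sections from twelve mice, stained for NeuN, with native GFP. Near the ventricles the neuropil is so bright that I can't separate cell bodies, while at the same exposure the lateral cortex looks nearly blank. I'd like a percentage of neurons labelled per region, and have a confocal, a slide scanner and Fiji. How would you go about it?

Count on the confocal, outlining cells from NeuN and then measuring GFP inside them. Optical sectioning removes much of the neuropil glare, and the slide scanner is best kept for coverage maps and choosing fields.

Take three or four matched sections per mouse and place two or three fields per region systematically, looking only at NeuN. Collect short stacks at 40x, with a pinhole of 1 Airy unit and 1 to 2 µm steps, staying within the depth that NeuN penetrated. Acquire in 12 or 16 bit with two fixed GFP settings, one unsaturated near the ventricles and one sensitive enough for lateral cortex.

In Fiji, segment NeuN on single planes using StarDist, as projections put neuropil over negative cells. Shrink each outline slightly and measure its mean GFP. Set the threshold for each setting from GFP-negative tissue, and in bright regions also require the signal to be clearly above that of dark neighbouring somata. Validate against a few hundred blind manual counts, and count densely packed hippocampal layers by hand if segmentation fails.

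Aim for 200 to 500 neurons per region per mouse, reporting the percentage positive with mouse as the replicate. If lateral cortex remains borderline, stain adjacent sections with anti-GFP in far red, because native fluorescence misses weak expressers.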